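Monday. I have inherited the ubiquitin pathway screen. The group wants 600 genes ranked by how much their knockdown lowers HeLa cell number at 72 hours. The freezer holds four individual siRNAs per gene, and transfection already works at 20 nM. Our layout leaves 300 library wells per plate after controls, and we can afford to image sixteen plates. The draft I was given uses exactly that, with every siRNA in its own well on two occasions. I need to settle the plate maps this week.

What do we actually need? We need one number per gene, and nobody will interpret individual sequences yet. A pool of the four should give about as reproducible a ranking as their separate wells averaged, perhaps because mixing dilutes each one's off-target effects while all four hit the intended transcript. Sequence-specific bias will be my main error, and the draft leaves no room for any new sequences.

So I will pool at 5 nM each, keeping the total at 20 nM, and transfect twice independently. That takes four plates and frees twelve. The second run is my quality check. If the two agree, a third would mostly measure the same bias again.

For each well I will calculate y = log2(count + 1), then z = (y − median)/(1.4826 × MAD), where MAD is the median absolute deviation. Both statistics come from that plate's library wells. This assumes most genes do little, so I should scatter the proteasome subunits across plates. Then I will average each gene's two z values and sort, most negative first.

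The freed plates go to different sequences, working down from the top candidates. Those get individual wells, since for validation I do want to see each one act. I must remember that an off-target hit can repeat perfectly well in both pooled runs.

Could pooling disappoint here? Its support comes from one cell line and one product, and concerns agreement between libraries rather than true hits. Other labs have had mixed results. I will therefore run a subset of genes in both formats, twice each, and correlate each format's scores with the average of another vendor's independent siRNAs. I expect low correlations, so I will bootstrap over genes to judge the difference. Unless singles clearly win, the pools stay.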